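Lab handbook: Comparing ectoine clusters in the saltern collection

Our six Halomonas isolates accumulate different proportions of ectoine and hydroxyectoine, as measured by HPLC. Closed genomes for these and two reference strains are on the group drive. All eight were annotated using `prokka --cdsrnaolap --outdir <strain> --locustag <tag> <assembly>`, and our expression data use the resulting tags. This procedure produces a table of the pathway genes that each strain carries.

1. **Read the annotation command.** Under its defaults, Prokka deletes coding sequences overlapping predicted RNAs, even doubtful antisense tRNAs, and antiSMASH inherits the gaps. That calls for starting from unannotated DNA. All eight genomes here were processed with `--cdsrnaolap`, which disables the filter, so use the existing annotations.

2. **Submit each GenBank file.** Run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <strain.gbk>`. This preserves the tags that link genes to our expression data.

3. **Align the clusters by protein similarity and gene order.** Using both helps to separate true counterparts from other members of an enzyme family.

4. **Confirm empty cells with tblastn against the whole genome.** This is routine for any claim of absence, because a gene may be broken or lie outside the reported region. The hydroxylase gene ectD can sit apart from ectABC.

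5. **Record genes as present, disrupted or absent.** Closed genomes leave no contig ends to obscure a position. Interpret the table alongside the HPLC results, remembering that an intact gene need not yield active enzyme.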